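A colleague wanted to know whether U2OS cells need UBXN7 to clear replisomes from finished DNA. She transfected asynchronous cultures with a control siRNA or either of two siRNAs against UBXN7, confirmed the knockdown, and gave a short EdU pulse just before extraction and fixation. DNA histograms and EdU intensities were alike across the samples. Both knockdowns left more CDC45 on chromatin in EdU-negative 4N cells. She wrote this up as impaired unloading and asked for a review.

Her interpretation is sound. Matching histograms deserve suspicion when cells have spent hours in a broadly acting drug, such as a p97 inhibitor. That treatment appears to slow the whole cycle at once, so the phase fractions hold steady while stalled forks keep their CDC45. One then has to mark S-phase cells with EdU before dosing and see whether their DNA content rises.

Here, she depleted a single adaptor, leaving p97 available for its many other jobs. Her replicating cells also incorporate EdU at the control rate, whereas a culture stalled throughout the cycle would incorporate much less. Nothing points to a hidden arrest, and she has no need to add a chase.

She should finish the comparison as planned. That means applying the same EdU-negative 4N gate to every sample, subtracting staining background, and comparing median CDC45 across independent transfections. The two siRNAs should be reported separately, with the EdU intensities beside them. Excess CDC45 in G2 cells, together with normal synthesis, supports her conclusion that unloading is impaired.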